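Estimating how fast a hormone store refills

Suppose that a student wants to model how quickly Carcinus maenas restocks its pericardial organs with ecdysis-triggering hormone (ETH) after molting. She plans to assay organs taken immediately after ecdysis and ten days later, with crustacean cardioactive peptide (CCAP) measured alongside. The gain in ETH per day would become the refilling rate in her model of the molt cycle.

The net rate is (later mean content − earlier mean content) / 10 days, and it is meaningful only if both means come from entire organs. Freshly molted crabs have delicate, nearly transparent organs, and incomplete dissections can yield far less ETH. Better recovery on day ten could thus pass for restocking. Indeed, it is unproven that the store falls at ecdysis at all.

Steady CCAP does not settle the matter. CCAP is widespread, while ETH is concentrated on the bars beside the branchiocardiac veins, whose loss is the likely cause of poor yields.

The student should first take intact pairs from three to five intermolt crabs, leaving one organ whole and separating its partner into the regions by the veins and the rest. Assaying both peptides shows whether the parts sum to the whole and whether CCAP follows ETH loss. The first remedy to try is then to inspect each experimental organ before extraction and reject any lacking its ETH-rich regions. Unless completeness is verified on both days, she should list the amounts recovered and leave the rate out of the model.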